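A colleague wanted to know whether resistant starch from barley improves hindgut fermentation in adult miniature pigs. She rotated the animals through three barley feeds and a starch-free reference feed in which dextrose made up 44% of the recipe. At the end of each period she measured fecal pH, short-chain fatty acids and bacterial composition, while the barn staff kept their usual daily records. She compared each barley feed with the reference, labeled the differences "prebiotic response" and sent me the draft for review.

That label is justified only if the pigs were well on the reference feed, so I asked for the barn records first. In dogs, a diet with about 45% dextrose can cause diarrhea, probably because sugar draws water into the intestine. Fecal pH rises, short-chain fatty acids (SCFA) fall and the microbiota shifts. Almost any tolerated feed looks prebiotic beside such a control. Findings vary between laboratories, and pigs may handle sugar differently, so she needs to check her own animals. I recommended these steps.

1. Tabulate stool consistency, fecal dry matter, intake and weight change by feed. Do not rely on collected fecal mass, since liquid stool drains away.
2. If the reference caused diarrhea, report that as the likely source of the differences and analyze the tolerated feeds separately. If only one starch feed was tolerated, the resistant starch effect cannot be determined. If nobody recorded stools, say that diarrhea remains a likely explanation.
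3. Examine every pairwise contrast. Barley feeds that resemble each other and all differ similarly from the reference cast suspicion on the reference. In dogs, even a fourfold spread at low resistant starch levels may barely move total SCFA or microbiota.
4. Divide wet SCFA concentration by the fecal dry matter fraction. This removes dilution by water, but it cannot make a diarrheic sample a healthy baseline.
5. Assay resistant starch in the finished feeds. Glucose-based methods can count dextrose as starch, and ground samples may misrepresent what reaches the colon.
6. Read diversity alongside clinical signs, since it can rise during diarrhea.
7. For any repeat, keep several resistant starch levels and build the control from pregelatinized starch, piloting it for tolerance.

If stools were normal on the reference feed, this concern recedes and her comparison can go ahead.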